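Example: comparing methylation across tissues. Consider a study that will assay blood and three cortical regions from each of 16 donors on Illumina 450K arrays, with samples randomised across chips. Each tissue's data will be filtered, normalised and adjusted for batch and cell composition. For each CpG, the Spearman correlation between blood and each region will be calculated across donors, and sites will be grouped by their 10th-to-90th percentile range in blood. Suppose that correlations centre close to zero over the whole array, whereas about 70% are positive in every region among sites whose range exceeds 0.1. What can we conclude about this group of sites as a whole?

Let's first ask whether choosing variable blood sites could manufacture positive correlations. Our filter sees only the spread of blood values, which stays the same however we shuffle donors. If brain values are independent of blood, positive and negative correlations remain equally likely. Selection therefore cannot move our expectation from 50% to 70%. It simply favours sites where donor differences exceed measurement noise.

Now we follow the handling. Bisulphite damages DNA and can convert incompletely, while chips and dyes add their own offsets. To mimic agreement, those errors must follow a donor across tissues. Randomisation and separate adjustment work against that, residual offsets are usually small beside a range of 0.1, and a general donor-linked artefact should also shift the rest of the array, which centres on zero.

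Bisulphite also makes an unmethylated C read like an inherited T, and probes can bind differently over sequence variants. Genotype is shared across tissues, so such probes could contribute. Assuming our filtering removes the usual polymorphic and sex-chromosome probes, leftovers would need to form roughly 40% of this group to explain the whole excess, which is unlikely. Real genetic effects on methylation still count as agreement.

We can conclude that sites variable in blood are, as a group, enriched for positive blood-cortex agreement across individuals, plausibly much of it genetically driven. The typical agreement may be modest. With 16 donors, each correlation has a sampling error of roughly 0.25, so we haven't shown that any particular site, or 70% of them, is a useful brain proxy.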